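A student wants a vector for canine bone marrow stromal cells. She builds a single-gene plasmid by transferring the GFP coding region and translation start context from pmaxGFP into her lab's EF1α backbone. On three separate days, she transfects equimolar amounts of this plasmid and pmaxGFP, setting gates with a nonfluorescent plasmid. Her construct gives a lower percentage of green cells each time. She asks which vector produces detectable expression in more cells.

Question 1. How does a cell come to be scored positive, and when can that distort a ranking?

Answer. It must accumulate enough fluorescence to clear background. When vectors encode different reporters, the one with the brighter reporter can score higher at equal delivery. Even exchanging pmaxGFP's protein for the related TurboGFP reduces the count. Such comparisons require first putting one reporter into both vectors.

Question 2. Does this student need another construct?

Answer. No. She took her reporter and its start context from pmaxGFP itself, and both plasmids express it as a single gene. Neither has a reporter advantage, so comparing them directly is valid.

Question 3. How should she analyze the data, and what can she conclude?

Answer. She should divide her vector's percentage by the control's for each day, do likewise for intensity, and report the ratios with their spread. The consistent shortfall supports choosing the kit vector under these conditions. Its promoter and intron may account for its lead. Claiming that more DNA entered the cells would require a separate uptake measurement.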